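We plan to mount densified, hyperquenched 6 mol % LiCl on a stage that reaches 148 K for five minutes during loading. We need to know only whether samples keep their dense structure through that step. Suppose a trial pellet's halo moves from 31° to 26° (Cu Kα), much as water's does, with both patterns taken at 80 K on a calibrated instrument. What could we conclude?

You'd have a starting and a finishing structure, and such pairs can conceal quite different histories. A salty glass can reproduce water's polyamorphic shift just by relaxing, probably because it turns mobile in the same temperature range. Evidence across labs is mixed, so someone claiming a mechanism should check for the dense state's separate, lower glass transition and track the halo during warming.

Your question, though, is only whether the dense structure survives. A pellet that relaxed has lost it just as surely as one that transformed, so telling them apart couldn't change your decision.

You could conclude from those two patterns that loading destroys the dense structure. Record the shift as loss of densification, and change the mounting procedure so that samples stay near liquid-nitrogen temperature.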